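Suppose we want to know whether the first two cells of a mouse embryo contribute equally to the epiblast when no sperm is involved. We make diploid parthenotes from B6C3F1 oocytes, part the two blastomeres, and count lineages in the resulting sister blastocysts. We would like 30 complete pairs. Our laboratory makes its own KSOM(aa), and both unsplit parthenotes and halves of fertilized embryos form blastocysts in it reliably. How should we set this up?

Most of you would borrow one of those success rates and order the mice. You could end up with hardly any usable pairs. Halves of parthenotes can largely fail in KSOM(aa) that supports both of those groups, even after surviving the split nicely. Nobody knows why, and the evidence is from one laboratory using homemade medium in atmospheric oxygen, so test it under your conditions.

Begin with a commercial single-step human IVF medium such as SAGE 1-Step. Put about 25 split parthenotes in it and 25 in another, say G-TL, sharing each activation batch between them. Keep intact controls, but remember that their health cannot validate a medium for the halves. After 72 hours, ask what fraction of pairs gave two blastocysts.

Only now do you fix the sample size. Multiply the lower confidence bound of that fraction by your diploid 2-cell rate, your pair survival after splitting and your pair recovery through imaging. Divide 30 by that product, and you have the number of oocytes to collect.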